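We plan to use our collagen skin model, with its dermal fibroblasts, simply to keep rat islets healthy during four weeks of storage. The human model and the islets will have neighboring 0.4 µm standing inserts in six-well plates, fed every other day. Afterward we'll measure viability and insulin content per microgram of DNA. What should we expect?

Your denominator assumes that the sample gains no outsiders during a long stay beside migratory cells. If some move in, they add to the total without adding to the function, and the original tissue looks weaker than it is. Fibroblasts contain DNA but make no insulin, so you could see excellent viability with low insulin per DNA, and wrongly decide that storage had depleted the islets.

Fibroblasts from these models can enter the other insert in around three weeks and encase specimens in cells and matrix. Reports conflict and the route hasn't been identified, so treat this as a possibility to test.

Watch the plastic and the islets weekly, and image before collecting. Assay unrinsed islets for human DNA, alongside skin model and unexposed islets. If they're positive, try moving the inserts to fresh plates at each feed, and repeat the assay before trusting the ratio.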